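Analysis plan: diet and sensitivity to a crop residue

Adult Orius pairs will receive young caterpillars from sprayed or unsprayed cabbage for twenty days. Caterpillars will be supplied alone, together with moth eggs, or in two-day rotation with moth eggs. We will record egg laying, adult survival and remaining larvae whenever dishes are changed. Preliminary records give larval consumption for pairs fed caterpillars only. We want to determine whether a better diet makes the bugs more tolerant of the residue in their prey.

Tolerance will be assessed only after intake has been established. Assigning the rotation group half the dose would probably overstate its exposure about threefold, because well-fed bugs can pass two days eating little inferior prey, even with nothing else available.

1. We will compare fecundity on moth eggs alone and untreated caterpillars alone. A large advantage for eggs will lead us to expect strongly suppressed caterpillar feeding.

2. Expected consumption per caterpillar period will be r × B, with B taken from caterpillar-only pairs. Provisional values of r will be 0.3 for rotation and 0.1 for simultaneous feeding. Larvae will be offered in surplus, and rearing will cover the full number offered.

3. Relative intake will be r × f, where f is the fraction of time caterpillars are present. This gives 15% for rotation and 10% for simultaneous feeding. These figures approximate relative dose only if larvae are eaten equally completely.

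4. Controls will comprise each food alone, no prey, and eggs rotated with no prey. If the last performs as well as eggs rotated with untreated caterpillars, we will conclude that caterpillars add little nutrition. Half the rotating replicates will begin on each food.

5. Because the provisional ratios have limited support, a pilot spanning several cycles will replace them. We will offer equal larval numbers across treatments, count survivors at every change, record predator deaths, and correct for escapes and background mortality using predator-free dishes. Corrected consumption per caterpillar period divided by B will give r.

6. Within each diet, we will compare sprayed and unsprayed groups and report the effect beside measured consumption. A smaller effect accompanied by much lower intake may reflect avoidance and will not establish tolerance. Exclusive feeding will remain the worst case, and rotation will not be presumed harmless.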